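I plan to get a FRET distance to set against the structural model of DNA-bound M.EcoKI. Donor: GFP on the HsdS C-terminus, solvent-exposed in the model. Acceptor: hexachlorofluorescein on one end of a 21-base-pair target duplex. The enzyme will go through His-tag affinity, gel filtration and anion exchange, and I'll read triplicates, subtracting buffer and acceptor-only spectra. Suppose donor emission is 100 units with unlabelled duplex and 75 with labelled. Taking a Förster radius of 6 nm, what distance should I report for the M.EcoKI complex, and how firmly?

Your readout is lost donor light. If all of that loss is transfer, the efficiency is 0.25 and the distance is 6 × (0.75/0.25)^(1/6), or 7.2 nm.

Could you see 75 units with no transfer at all? The unlabelled duplex already controls for any effect of DNA binding on GFP, and the acceptor-only subtraction removes directly excited HEX emission. That mainly leaves absorption of light by HEX. A 25% loss needs an effective absorbance of about 0.12, whereas a few hundred nanomolar HEX gives roughly 0.01 or less at GFP's wavelengths. At submicromolar concentrations, no transfer would therefore read close to 100. Sensitized HEX emission in your spectra would confirm the interpretation.

Transfer could also be diluted by GFP that has no acceptor nearby, whether on unbound enzyme, incomplete assemblies or cleaved fusion. Your purification should remove most free GFP, and M.EcoKI binds its target tightly, so an excess of duplex well above the dissociation constant should occupy most of the enzyme. Even with only 80% of donors paired, the corrected distance would be 6.8 nm. It would take half of them being unpaired to bring it to 6.0 nm. Check that the quenching plateaus as you add duplex.

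The larger uncertainty is orientation. GFP barely rotates during its excited lifetime, even when solvent-exposed, and HEX may associate with the duplex end, so the usual orientation factor of 2/3 is approximate. Flexible attachments make extreme values unlikely, though, and a twofold error shifts the distance by only about 12%.

I would report about 7.2 nm, with a rough systematic uncertainty of 1 nm, stating the assumed Förster radius and saturated binding. Compare it with the modelled distance from the GFP chromophore to the dye, allowing for the barrel and linkers, since the chromophore can sit 2 to 3 nm from the HsdS terminus. That is firm enough to test the overall arrangement, but not its fine detail.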